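A protein chemist naturally assumes that omitting an enzyme omits its activity. Yet tobacco cell extract puts the unnatural amino acid azido-phenylalanine into protein without the engineered loading enzyme, probably using enzymes of its own. Even a dead preparation can look successful. What you pipette is an incomplete list of what is acting.

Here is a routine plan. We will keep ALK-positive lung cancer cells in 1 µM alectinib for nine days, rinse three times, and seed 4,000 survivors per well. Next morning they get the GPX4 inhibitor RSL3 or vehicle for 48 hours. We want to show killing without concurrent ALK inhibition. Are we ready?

Again we are counting on an omission, and again the material may fill the gap, so that the wrong ingredient gets all the credit. For the extract, read the persisters, and for its loading activity, read continuing ALK blockade. RSL3 could be praised as a single agent while acting in a combination.

A night in clean medium leaves ALK phosphorylation suppressed in such cells, possibly because alectinib stays inside. Recovery comes by day 15, though the evidence is thin. The plan therefore needs phospho-ALK and total ALK blots at dosing and readout, with parental and on-drug references. Find the earliest recovery, then test RSL3 with and without alectinib, and recheck tolerance, which wanes off drug. Until then, write only "sensitive in inhibitor-free medium one day after washout", adding that ALK may still be suppressed.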